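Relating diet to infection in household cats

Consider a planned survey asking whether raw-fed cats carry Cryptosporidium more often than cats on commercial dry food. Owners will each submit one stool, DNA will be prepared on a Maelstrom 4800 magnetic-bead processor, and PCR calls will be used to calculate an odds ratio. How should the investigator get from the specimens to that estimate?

An odds ratio depends on correct negative calls. Direct extracts of cat feces from this processor can amplify about six cycles late, placing infected animals in the uninfected column. Statistical adjustment for age or housing will not recover them.

The investigator should first test about ten target-free extracts, drawn from both diets. Reactions containing 2 µL of extract or water receive the same target spike. Extract Ct minus mean water Ct gives the delay, and values above three cycles warrant a pilot wash.

Paired 100 mg aliquots are prepared, known positives among them. In a fume hood, one of each pair is mixed vigorously with 1 mL of 2:1 chloroform:methanol for 30 seconds, vortexed for 10 seconds, and centrifuged for 5 minutes at 2,000 rpm. Both liquid phases are discarded, and the solids are dried for 10 minutes at 40°C before extraction.

This usually saves three to four cycles without sacrificing positives, although residual inhibition means negatives still need spike checks. If delays fall and unspiked positives amplify no later, both diet groups should be washed before the odds ratio is calculated.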